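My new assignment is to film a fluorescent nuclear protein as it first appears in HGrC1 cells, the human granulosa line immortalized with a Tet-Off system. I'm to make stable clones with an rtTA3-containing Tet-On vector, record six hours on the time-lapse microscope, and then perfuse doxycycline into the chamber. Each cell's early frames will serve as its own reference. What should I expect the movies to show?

I should image a pilot transfection with and without doxycycline before making any clones. Tet-On clones of HGrC1 can express with no drug added, so my nuclei may be glowing in the first frame. That probably comes from tTA left by immortalization, which activates Tet promoters without doxycycline, although choosing fluorescent colonies might also enrich for leaky ones. Having rtTA3 on the plasmid doesn't guarantee a dark start, and I can't say whether perfusion would brighten the cells, dim them or change nothing.

I'll use tetracycline-free serum, find transfected cells with a constitutive marker in another color, and hold exposure constant. The comparison that matters most is untreated nuclear intensity against parental autofluorescence. Dividing each trace by its early frames would make even a bright cell start at one.

If the pilot is dark without drug and strongly induced with it, I'll select clones and verify each baseline. If it's already bright, I can't film first appearance, so I'll try a cumate switch or a host without tTA before booking the microscope.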